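A ratio misleads when treatment moves its denominator. Long exposure to ATP-competitive inhibitors of the kinase AKT, for example, can lower total AKT protein, for reasons unknown. The phosphorylated-to-total ratio is then inflated, and a rule requiring constant AKT rejects successful treatments. Actin makes a better reference, because a drug's own target cannot be presumed steady.

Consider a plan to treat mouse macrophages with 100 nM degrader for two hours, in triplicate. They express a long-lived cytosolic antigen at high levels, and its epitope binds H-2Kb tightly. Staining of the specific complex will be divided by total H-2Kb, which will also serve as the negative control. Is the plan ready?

Again the reference is the parent pool of the thing measured. The complex corresponds to phosphorylated AKT, and total H-2Kb to total AKT. This pool, however, tends to grow. If complexes rose sixfold and the total 1.5-fold, the ratio would show only fourfold induction, and the control would seem to have failed.

The plan needs revision. Acute degradation of an abundant, strongly presented antigen can increase its presenting allotype, probably because class I molecules are otherwise short of peptides. Evidence is limited, and no standard correction factor exists. Report the total separately, and subtract antigen-free background from the specific signal. Calculate the degrader-dependent percentage as 100 × (1 − untreated/treated). As negative controls, use the non-presenting allotype H-2Db and parental cells given degrader or vehicle, neither of which should respond.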